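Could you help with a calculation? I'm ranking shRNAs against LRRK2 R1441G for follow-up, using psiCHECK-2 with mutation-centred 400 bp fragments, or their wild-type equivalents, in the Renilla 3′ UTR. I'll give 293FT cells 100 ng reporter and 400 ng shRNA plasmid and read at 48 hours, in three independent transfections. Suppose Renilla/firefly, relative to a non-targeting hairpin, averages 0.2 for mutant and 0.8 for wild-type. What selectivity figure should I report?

The straightforward figure is fourfold selectivity: 0.8 divided by 0.2, the ratio of wild-type to mutant signal remaining. That corresponds to 80% mutant knockdown and 20% wild-type knockdown.

A 400 bp fragment could fold differently from full-length LRRK2 mRNA and change access to the site. To upset your ranking, though, that would have to affect the alleles or hairpins very unequally. You retain about 200 native bases on each side, both alleles share that context, and discrimination comes mainly from the guide's mismatch with wild-type. Fourfold therefore stands as your reporter selectivity. Calculate the ratio within each transfection, and report the geometric mean and range alongside both knockdown values.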